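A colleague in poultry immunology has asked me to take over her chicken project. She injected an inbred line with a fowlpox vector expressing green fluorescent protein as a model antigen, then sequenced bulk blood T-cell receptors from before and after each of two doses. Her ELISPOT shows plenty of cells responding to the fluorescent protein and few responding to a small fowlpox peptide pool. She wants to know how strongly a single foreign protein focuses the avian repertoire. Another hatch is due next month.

These birds met much more than a single protein. They received a large virus and whatever came along from the producer cells, and any resulting expansion affects diversity. Her ELISPOT sees only one cytokine and a few vector peptides. Even when that assay overwhelmingly favors the insert, empty vector can shrink diversity about as much as vaccine, on the order of tenfold. That figure has only slim support from lentiviral work in mice, so I must measure it in chickens.

1. The decisive step is to give part of the next hatch empty fowlpox, matching the vaccine's production, dose, route and schedule. I will sequence both groups before and after every dose, adding buffer-only birds to track handling and maturation.

2. After downsampling to a common depth, I will convert clonotype frequencies p into D = exp(−Σ p ln p) and take log10(D_after/D_before) for each bird. Only change beyond that in empty-vector birds counts toward the fluorescent protein. Matching declines would not overturn her ELISPOT.

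3. I will total frequencies in bins bounded at 0.01%, 0.1% and 1%. Clones above 1% may expose a difference that diversity hides, provided it stands out from variation between birds.

4. I will search for V and J preferences and shared clonotypes that recur with the insert and not without it. Even inbred birds may share few sequences. Checking whether clonotypes present in every baseline stay steady will roughly test for bystander effects.

5. If we can get peptide–MHC multimers for this line, I will sequence sorted cells to see which bulk patterns survive.

6. I will restimulate cells with the whole fowlpox preparation as a supplementary test of anti-vector immunity.

For now, I can tell her how the repertoire changed after immunization, but not how much of that change one protein caused.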